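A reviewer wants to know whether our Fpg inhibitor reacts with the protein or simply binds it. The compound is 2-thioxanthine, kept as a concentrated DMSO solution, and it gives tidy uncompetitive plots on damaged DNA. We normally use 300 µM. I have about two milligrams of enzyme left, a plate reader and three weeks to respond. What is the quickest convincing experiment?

The customary test adds equimolar DTT and takes continued inhibition as simple binding, but zinc-finger oxidation can carry on at half speed or more. Use 1.5 mM TCEP as well. The likely oxidant is a disulfide arising in DMSO, so examine your solution by LC-MS and include newly prepared, DMSO-free thione, which should be inactive.

In EDTA-free wells, combine compound, 5 µM Fpg and 100 µM PAR to report freed zinc. Read 500 nm for sixty minutes, subtract blanks and fit A(1 − exp(−kt)). A rate k that DTT barely lowers but TCEP suppresses points to oxidation.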